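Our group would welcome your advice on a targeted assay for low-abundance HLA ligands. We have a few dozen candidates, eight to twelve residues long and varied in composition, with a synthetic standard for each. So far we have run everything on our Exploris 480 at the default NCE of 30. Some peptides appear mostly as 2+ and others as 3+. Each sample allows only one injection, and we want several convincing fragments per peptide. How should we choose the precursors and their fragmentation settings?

Begin at your desk. Beside each precursor's charge, write how many Arg, Lys and His residues the peptide contains. Position does not matter, and the N-terminal amine does not count. Wherever the charge is the larger number, the ion is overcharged. Keep these candidates, since they are often the brightest, and tune them first. Expect most of them to benefit, along with a minority of the others.

For short, overcharged 3+ ions, your first guess should be the mid-teens, about half your present setting. A proton without a basic side chain to occupy seems to make cleavage very easy. Ions that are not overcharged can start at 26 to 30. Two adjacent charge states of one peptide can thus sit ten units apart, but support for that exact spacing is slight, so measure both.

Resist compromising in the low twenties for the sake of getting several fragments. They can already be abundant in the teens, and the long ones may be lost as you go up. Unfragmented precursor is no reason to add energy either.

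At the instrument, proceed as follows.

1. Prepare infusion mixtures in which each precursor has its isolation window to itself.
2. Record five scans at every even NCE from 4 through 42 for each charge state, randomizing the order. A range beginning at 20 may miss the maximum altogether.
3. Limit the analysis to fragments spanning three or more residues, with precursor-derived signals removed.
4. Average the repeats, plot the absolute intensity of whichever fragment ranks fifth against energy, and take the top of the curve. It should slope down in both directions.
5. Divide that height by the height at 30. Treat a ratio of at least 1.5 as a clear gain if a one-sided Welch's test also gives p below 0.05.
6. Run the standards by LC-MS to confirm which charge dominates, and build your reference spectra at the selected energies.

Recheck these settings on any other instrument. They will not transfer to wide-window DIA, where many precursors share one energy.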